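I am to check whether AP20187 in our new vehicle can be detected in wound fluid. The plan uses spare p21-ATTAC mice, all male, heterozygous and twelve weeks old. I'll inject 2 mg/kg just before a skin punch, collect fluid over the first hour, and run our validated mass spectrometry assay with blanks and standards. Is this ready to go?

This resembles a cell-removal experiment, where survivors can mask an effect. An implant still degrades after most neutrophils are removed, possibly because the remainder suffice. Here, one dose can delay closure in homozygotes yet fail in heterozygotes, probably because too few p21-positive cells die. Findings vary by lab, so for a healing study I'd breed homozygotes, dose at wounding, and check depletion and closure within three days.

But incomplete killing misleads only when the answer depends on killing. I'm asking whether a compound turns up in fluid, and the instrument will detect it whether those cells live or die. I'll use the heterozygotes and run the plan as written.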